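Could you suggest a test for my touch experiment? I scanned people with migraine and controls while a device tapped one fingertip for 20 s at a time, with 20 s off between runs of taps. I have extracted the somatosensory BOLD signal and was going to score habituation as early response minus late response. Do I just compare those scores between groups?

Measure the dip after tapping stops, too. Undershoots from successive taps pile up, so your score can differ between groups that habituate equally.

Using −4 to 0 s as baseline, extract each person's mean percent change for the peak (4–6 s), plateau (12–20 s) and dip (26–30 s). Compare all three, then retest the plateau among patients and controls with similar dips. Altered habituation becomes credible if the difference survives and confidence intervals show comparable peaks and dips. Evidence for this approach is limited, so simulate whether undershoot alone could produce your gap.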